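A cell biologist would naturally assume that a cell gaining mass faster is synthesising more. At the start of division, however, cells also swell, possibly taking up ions, and this can add to their weight in liquid without any extra synthesis.

A spectroscopist may similarly equate a weakening infrared band with hydrogen bonding. In some illuminated amides, radicals weaken it too, probably by gathering neutral molecules around them. Both estimates come out high because the readout is less selective than its name.

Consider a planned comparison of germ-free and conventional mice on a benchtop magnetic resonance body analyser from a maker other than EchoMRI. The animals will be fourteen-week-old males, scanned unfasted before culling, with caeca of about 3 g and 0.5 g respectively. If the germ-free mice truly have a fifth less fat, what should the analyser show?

This instrument also pools signals, and caecal contents could add to apparent fat as swelling adds to apparent growth. The gap might therefore shrink, disappear or reverse.

EchoMRI variably mistakes the enlarged germ-free caecum for fat, making even absolute values unreliable. Neither amending body weight nor rescanning without the caecum, which lifts conventional readings, cures this. Another analyser may divide the signal differently, so its bias needs checking.

Base the comparison on dissection. Have the caeca removed before a blinded dissector weighs interscapular brown, inguinal and visceral fat to fixed boundaries. Then set live readings against summed depot weights, looking for higher or more variable germ-free values at the same depot mass.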